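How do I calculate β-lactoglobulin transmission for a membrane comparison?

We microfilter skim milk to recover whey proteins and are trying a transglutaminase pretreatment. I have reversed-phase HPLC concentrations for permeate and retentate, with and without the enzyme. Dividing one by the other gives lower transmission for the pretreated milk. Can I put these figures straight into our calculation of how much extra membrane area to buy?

Check the retentate concentration before buying anything. After transglutaminase treatment, the β-lactoglobulin peak can increase even when its monomer decreases, probably through co-elution of cross-linked products. If your membrane holds those products back, they inflate the denominator and make transmission look too low.

1. Run feed, permeate and retentate on non-reducing 4–20% SDS-PAGE, including enzyme-free samples with the same heat history.
2. Quantify the monomer by densitometry against a β-lactoglobulin calibration series. Recalculate transmission as permeate concentration ÷ retentate concentration.
3. Compare treated and control feed on that gel. Extra membrane cannot recover monomer that the enzyme has already consumed.
4. Cross-check total whey protein transmission. Bring each stream to pH 4.6, filter at 0.45 µm and measure Dumas nitrogen. Subtract non-protein nitrogen, correct for dilution and multiply by 6.38. Inspect these filtrates on a gel, since soluble cross-linked material would also count.

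If transmission is still lower, size the plant using the confirmed values and your measured flux. There is no established correction factor for the HPLC figures.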